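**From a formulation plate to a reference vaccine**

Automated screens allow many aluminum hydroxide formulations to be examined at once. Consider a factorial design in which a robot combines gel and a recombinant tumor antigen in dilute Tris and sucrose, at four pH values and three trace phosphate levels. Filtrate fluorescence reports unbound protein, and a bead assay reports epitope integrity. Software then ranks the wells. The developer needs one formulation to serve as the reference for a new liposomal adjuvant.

Accepting the top-ranked well risks understating what alum can do, and so overstating the liposomes' benefit. Every well on this plate is low in salt, and a factorial design cannot reveal the effect of a factor it never explores. Moreover, the ranking rewards adsorption, although equally well adsorbed preparations can differ greatly in potency. Without salt, the antigen dose needed for protection may be roughly ten times higher, though that figure is very uncertain.

First, compute each mixture's ionic strength, I = ½Σcz², summing concentration times squared charge over all ions after dilution by the gel stock. At pH 8, 10 mM Tris supplies roughly 5 mM. Sucrose, being uncharged, supplies nothing.

Second, and most importantly, add a candidate containing 140 mM NaCl in 5 mM Tris and 2% sucrose at pH 8. This is the default when only one can enter animals. PBS is another option, but its phosphate competes for adsorption sites.

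Third, rerun the binding and epitope assays in the final buffers. Set the software to retain candidates with 70–80% adsorption, while flagging those that bind very poorly.

Fourth, program identical mixing and holding periods, and monitor particle size for reproducibility. Salt promotes aggregation by screening charge, but neither a causal role for aggregation nor an optimal size has been established.

Fifth, immunize animals with the shortlisted formulations at constant aluminum, using antigen doses such as 0.1, 1 and 10 µg. Select on antibody responses over the whole range, preferably with a functional readout as well.

Finally, test the chosen reference against unadjuvanted antigen, and against the liposomes after every dose, since relative performance can change with boosting.

The salt effect has a slender evidence base, and some proteins desorb or precipitate in saline. Carrying an otherwise identical low-salt formulation into the animal stage tests the effect for the antigen at hand.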